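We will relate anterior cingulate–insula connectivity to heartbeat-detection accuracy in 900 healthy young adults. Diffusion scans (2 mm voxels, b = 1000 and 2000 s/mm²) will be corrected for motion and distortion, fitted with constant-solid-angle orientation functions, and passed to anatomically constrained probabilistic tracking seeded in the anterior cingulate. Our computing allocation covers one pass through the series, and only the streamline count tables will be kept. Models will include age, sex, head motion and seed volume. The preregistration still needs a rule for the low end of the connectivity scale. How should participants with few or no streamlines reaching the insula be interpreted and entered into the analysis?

I first need to decide what a zero could mean. These are healthy young adults, so a missing anterior cingulate–insula connection is far less plausible than a failure to track it. Streamlines leaving the cingulate tend to follow the cingulum or corpus callosum, and those heading laterally must cross the corona radiata and association fibres before entering insular cortex. At 2 mm, constant-solid-angle functions resolve some of these crossings but blur the narrower ones. Anatomical constraints reject implausible endpoints without helping streamlines through.

Motion and seed size could also lower counts, but both are modelled. Scattered zeros are manageable too, since a count model accommodates them. Excluding them would select on the measure of interest, while coding them as disconnected would turn a tracking failure into anatomy.

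What worries me is finishing all 900 and finding that most have zero or a handful of streamlines, with the larger counts coming from spurious detours. A null association would then be uninformative, and a positive one might reflect crossing geometry. Given this route, I think that is a substantial possibility, although I am guessing at its frequency. Nothing stated shows that the pipeline recovers the pathway, and with one pass and only tables retained, I could neither inspect the trajectories nor retrack. No statistical rule would repair that.

So before fixing the preregistration, I would spend a small part of the allocation on about 20 participants, blind to heartbeat scores, keeping their streamlines to check the route and the stability of counts across repeated tracking. If recovery is poor, I would revise the seeding or orientation model before the full pass, and drop this measure if it stays at the floor. If recovery is sound, I would retain everyone who passes independent image quality control and model counts by negative binomial regression on accuracy and the covariates, with log seeds launched as an offset. Few or no streamlines would mean low recoverability by this pipeline, never an absent connection.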